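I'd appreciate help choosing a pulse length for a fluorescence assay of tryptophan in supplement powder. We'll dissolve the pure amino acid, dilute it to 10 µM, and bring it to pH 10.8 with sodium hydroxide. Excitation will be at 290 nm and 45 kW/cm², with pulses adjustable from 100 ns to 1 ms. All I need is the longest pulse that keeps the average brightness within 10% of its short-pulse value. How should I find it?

You can read that limit directly from an ordinary falling curve.

Such a reading would be unsafe near pH 2 with little or no buffer. At your irradiance, acidic tryptophan dips in the first few hundred nanoseconds and then grows brighter from 0.5 to 10 µs, which could disguise losses to the triplet. One would then add 40 mM HEPES, or model proton exchange if buffer had to stay low. The brightening weakens as pH goes up, and above 9.4 it is replaced by a small decay. At pH 10.8, your solution is on the side where fluorescence simply falls.

1. Prepare the sample fresh, along with a sodium hydroxide blank. Keep both capped, since alkaline solutions absorb carbon dioxide, and confirm the pH before measuring.
2. Choose logarithmically spaced pulse widths from 100 ns to 1 ms. Hold the irradiance constant, and leave enough time between pulses for the molecules to recover.
3. Record sample and blank at each width. Subtract the blank and divide by the total illuminated time to get the average brightness, F(w).
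4. Return to 100 ns periodically to check for bleaching or drift. Replace the aliquot if that reference reading slips.
5. Calculate the fractional loss as L(w) = 1 − F(w)/F(100 ns).
6. Find where L first reaches 0.10, add a few widths around that point, and repeat with fresh aliquots to estimate the scatter. If it never reaches 0.10, your whole range qualifies.

Describe the result as an overall loss of fluorescence. The small microsecond component could come from proton exchange rather than the triplet, but it counts toward your 10% either way.

Keep the sodium hydroxide preparation as it is, and choose the longest pulse whose loss stays below 0.10 once you allow for the scatter.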